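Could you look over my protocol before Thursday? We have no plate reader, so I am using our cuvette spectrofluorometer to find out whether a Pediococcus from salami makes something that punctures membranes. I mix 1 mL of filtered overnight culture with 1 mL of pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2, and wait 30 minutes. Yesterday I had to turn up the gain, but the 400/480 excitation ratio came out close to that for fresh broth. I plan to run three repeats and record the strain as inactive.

Hold off on that verdict, because the weak signal may mean that the ratio is meaningless. Acidic filtrate rich in lactate can flatten both pHluorin2 peaks even in that much MES. Dividing two points on a flattened spectrum can give a healthy-looking number or a spurious hit. Here is what I would do on Thursday.

1. Measure the filtrate's pH and bring a portion to 6.2 with NaOH.
2. Prepare cuvettes with adjusted filtrate, raw filtrate, sterile broth and 10 µg/mL nisin. Add neutralized filtrates from a known producer and a non-producer.
3. After 30 minutes, scan excitation across both peaks at one fixed gain, collecting at 520 nm. Evidence for the flattening is limited, so your raw and adjusted pair will show whether it affects you.
4. Accept a cuvette only if its 440 nm reading lies below the average of those at 400 and 480 nm. Cells permeabilized at pH 6.2 keep that dip. If it is missing, recheck the pH and repeat.
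5. Scale valid ratios so that broth is 100% intact and nisin is 0%. Confirm anything at 50% or less with freshly prepared, neutralized filtrate.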